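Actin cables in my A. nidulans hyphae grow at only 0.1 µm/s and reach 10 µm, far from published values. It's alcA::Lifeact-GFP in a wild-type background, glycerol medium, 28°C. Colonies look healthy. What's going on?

My best bet is that Lifeact itself is stabilising the cables, possibly by competing with actin-binding proteins such as cofilin. Even the moderate alcA expression on glycerol makes enough to give long, sluggish cables while colonies look healthy.

I'd check these in order:

- Lower the reporter dose. Grow overnight and image in minimal medium with 2% threonine plus 0.01% glucose instead of glycerol. Threonine induces alcA, while the trace of glucose holds expression below the glycerol level. Measure carefully, since 0.1% glucose nearly abolishes the signal and threonine alone makes things worse. Try a few concentrations around 0.01% and keep the dimmest with trackable cables.
- If cells stay bright, compare independent transformants and choose a single-copy strain, confirmed by qPCR or Southern blot.
- Make sure the imaged hyphae are extending. Low oxygen, compression and strong light all slow actin, so use an open dish, low power and 20 minutes of settling time.
- Verify the pixel size and actual frame timestamps. Then image one plane every 100 to 200 ms and measure individual ends on kymographs, since slow stacks miss brief growth and overlapping cables look like one long cable.

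Also check the marker and temperature behind the published values, as even low Lifeact may alter cables somewhat. The most informative comparison is a separate GFP-TpmA strain without Lifeact, grown on 2% glycerol if driven by alcA. If its cables are still faster and shorter, use it for dynamics. If both are slow, look to the mounting and measurement.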